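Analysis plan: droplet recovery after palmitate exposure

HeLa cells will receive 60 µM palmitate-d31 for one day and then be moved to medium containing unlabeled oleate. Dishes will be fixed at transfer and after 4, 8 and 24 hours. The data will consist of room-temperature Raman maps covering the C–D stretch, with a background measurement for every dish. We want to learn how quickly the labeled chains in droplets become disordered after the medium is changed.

Reference material. Order will be expressed as x, the ratio of unlabeled DOPC to DPPC-d62 in the best-matching phospholipid reference. The time course depends on representing the starting droplets correctly, and we expect their band to be narrow and low in wavenumber, much like that of pure DPPC-d62. Palmitic acid-d31/oleic acid standards will not be used because they fail to reproduce that state, probably through incomplete mixing. Restricting them to liquid compositions would still leave the starting droplets unmatched. The phospholipid series covers almost the full range found in cells.

Preparation and acceptance. Lipids will be combined in chloroform at x = 0–8, at intervals of 0.5, and dried on calcium fluoride. About ten locations per spot will be measured at room temperature. We will accept the series if locations agree and it reproduces droplets from both the first and last time points. Since support for these references rests largely on visual overlays, numerical tolerances will come from our replicates.

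Model. Reference spectra will be restricted to 2000–2300 cm⁻¹, corrected for slope, and normalized. Intensity at each wavenumber ν will be regressed on x with piecewise cubic Hermite polynomials, using knots at 0, 2, 4, 6 and 8, to give y(x). After weak pixels are masked, cell spectra will be fitted by least squares as αy(x) + βb + γν + δ, where b is the dish background and α and β are nonnegative.

Range check. Residuals will be reviewed, particularly for fits at zero. Droplets whose peak lies at lower wavenumber than pure DPPC-d62 will be counted separately as out of range, since the fit probably overstates their disorder.

Reporting. Droplet x will be summarized by dish and time as an order index, with no claim about oleate content or viscosity. Chain disorder levels off at high x, so small differences there will not be interpreted.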